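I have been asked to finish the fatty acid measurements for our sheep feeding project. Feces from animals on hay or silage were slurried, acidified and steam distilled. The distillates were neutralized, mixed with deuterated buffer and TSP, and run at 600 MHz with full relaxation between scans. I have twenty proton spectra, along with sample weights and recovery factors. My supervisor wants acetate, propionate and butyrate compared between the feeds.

Could anything besides the acids contribute to my integrals? In centrifuged fecal water or Bligh–Dyer extracts, broad background, probably from macromolecules, can add area at 1–5 ppm even when lines are sharp. That calls for ultrafiltration or baseline subtraction tuned against filtered aliquots. But these are distillates, and macromolecules stay behind in the flask, so I need neither.

I will phase and integrate normally, calculating concentration as TSP concentration × (peak area/TSP area) × (9/protons in the peak). Then I will account for dilution, recovery and sample weight, and compare the feeds.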